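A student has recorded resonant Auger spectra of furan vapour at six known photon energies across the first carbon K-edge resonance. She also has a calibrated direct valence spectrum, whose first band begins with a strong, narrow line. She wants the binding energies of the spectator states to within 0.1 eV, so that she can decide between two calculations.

**1. Can that narrow line anchor her energy scale?**

Only if it remains identifiable on resonance. Nuclear motion in the core-excited state redistributes vibrational intensity and can hide the origin. Mistaking an excited level for it lowers every binding energy by one to a few tenths of an eV, enough to favour the wrong calculation.

**2. How should she choose the reference?**

She should take the band whose envelope changes least, even if it is broader. To find it, she overlays each isolated one-hole band on its direct counterpart at all six energies, matching resolution and letting height and offset vary. The chosen band must keep a measurable, recognisable peak. Evidence for this approach is limited, so she cannot assume which band will qualify. If none does, she needs a calibrant gas or off-resonance spectra at identical analyser settings.

**3. How does she obtain the spectator energies?**

She reads that same peak's binding energy, BE_ref, from the direct spectrum and measures its position, KE_ref, in each resonant spectrum. With Δ = (hν − BE_ref) − KE_ref, a spectator feature measured at KE has binding energy hν − (KE + Δ).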